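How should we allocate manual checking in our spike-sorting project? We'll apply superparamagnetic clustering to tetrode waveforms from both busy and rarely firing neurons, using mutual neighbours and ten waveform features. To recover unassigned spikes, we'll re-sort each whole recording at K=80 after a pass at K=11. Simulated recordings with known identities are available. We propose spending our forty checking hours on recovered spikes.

That budget covers the additions, but the broader linking rule touches every point. Established groups can deteriorate when given more links, probably because their borders become indistinct. Your clean units might absorb each other's spikes without anyone looking.

For waveforms this is only a suspicion. In protein clustering, though, most errors added by a big increase in K can fall on previously clustered sequences, while newcomers are mostly correct. Before assigning hours, run both settings on your simulations and score shared, gained and lost spikes separately. If shared spikes worsen, try K=2, 6, 20 and 80 in succession. Freeze clusters that melt without splitting, and advance one central waveform from each with the unsorted spikes. Then divide the checking time according to where errors remain.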